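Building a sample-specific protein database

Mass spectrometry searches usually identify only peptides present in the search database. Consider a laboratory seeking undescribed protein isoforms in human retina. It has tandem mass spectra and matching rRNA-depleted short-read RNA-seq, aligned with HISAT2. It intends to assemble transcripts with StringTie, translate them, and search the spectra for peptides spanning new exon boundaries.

Every false intron can become a false database entry, so junctions must be screened before assembly. HISAT2 and STAR sometimes split unspliced reads between similar neighboring repeats, especially in intron-rich libraries. The resulting junctions can be canonical, well anchored and reproducible, which defeats ordinary support filters.

Run EASTR on each alignment file and on the guide annotation. It aligns 100-base windows around the two splice sites. Where they match, it counts genomic hits for 30 bases of each matching segment and for a hybrid of the two 15-base exonic flanks. When similarity spans both sites in near register, repeated segments or a contiguous hybrid hit flag the junction. Otherwise, likely duplicated exons are spared, and flagging requires about ten hits for each segment. Repeat overlap alone is insufficient, because some real exons derive from repeats.

Assemble and translate after removing the flagged alignments. Confirm that removals are mostly unannotated and that reference transcripts are nearly all retained. Evidence for the screen comes chiefly from annotation agreement, so surviving isoforms still require convincing spectra.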